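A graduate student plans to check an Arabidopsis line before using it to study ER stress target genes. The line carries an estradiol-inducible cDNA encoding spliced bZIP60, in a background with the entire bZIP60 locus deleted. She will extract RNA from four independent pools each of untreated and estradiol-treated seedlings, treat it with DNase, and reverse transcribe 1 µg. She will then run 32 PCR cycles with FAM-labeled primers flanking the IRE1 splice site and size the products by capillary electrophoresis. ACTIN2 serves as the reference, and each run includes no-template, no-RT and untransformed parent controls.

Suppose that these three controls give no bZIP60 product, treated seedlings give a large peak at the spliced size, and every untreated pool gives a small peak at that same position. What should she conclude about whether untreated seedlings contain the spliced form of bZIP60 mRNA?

A small peak at the spliced size would ordinarily suggest a little IRE1 activity, but the genotype changes its meaning here. The native locus is gone, and the transgene already lacks the segment that IRE1 removes. Any transcript from it has the spliced sequence from the moment it is made. The question is therefore whether the peak really comes from RNA in the untreated seedlings.

Consider first the transgene DNA, which would give exactly the same product if it survived extraction. DNase treatment makes that unlikely, and the blank no-RT control shows that the signal depends on reverse transcription. Next, a reverse transcriptase can sometimes skip across a hairpin, turning an unspliced template into a shorter product that mimics splicing. That requires unspliced bZIP60 RNA, which these plants cannot make. Similarly, there is no unspliced amplicon to form heteroduplexes or produce a neighboring peak. Amplification of a related gene should have appeared in the untransformed parent, and it did not.

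Material could also move from the strongly induced samples into the untreated ones, whether as RNA, cDNA, PCR product or residue in the capillary. However, such transfer should also affect the parent or the blanks that pass through the same steps. It is a poor explanation for a peak found in all four independent untreated pools and in none of those controls.

What remains is ordinary biology. Inducible promoters are seldom completely silent, and sequences near the insertion site can add some transcription. Thirty-two cycles can readily reveal that low output. The treated reaction may be approaching its plateau by then, so the ratio of peak heights is not a reliable measure of induction, but this does not undermine detection. Nor does a short amplicon tell us how much active protein is made.

She should conclude, with good confidence, that untreated seedlings do contain a low level of the spliced form of bZIP60 mRNA, most likely from leaky expression of the transgene. It is not evidence of IRE1 splicing or ER stress. When she studies target genes, she should use the untransformed parent as her bZIP60-free baseline.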